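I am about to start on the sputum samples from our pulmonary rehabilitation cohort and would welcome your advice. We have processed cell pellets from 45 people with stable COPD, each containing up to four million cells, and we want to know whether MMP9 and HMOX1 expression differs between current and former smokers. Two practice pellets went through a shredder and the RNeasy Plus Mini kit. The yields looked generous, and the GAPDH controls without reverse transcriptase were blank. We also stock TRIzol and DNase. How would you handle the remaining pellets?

Your blank GAPDH controls say nothing about bacterial DNA, which may account for some of that generous yield. A shredder thins the lysate, but tough sputum bacteria probably stay intact, and the gDNA eliminator can capture only DNA that has been freed. The leftovers raise absorbance, so you load too little RNA, and they may compete for reagents in random-primed reverse transcription. The change that matters most is to break the bacteria before that column.

1. Divide each sample into portions of about one million cells. Larger loads would need their own validation.
2. Add 350–600 µL of Buffer RLT Plus, with enough to spare for what clings to the beads.
3. Add a mixture of 0.5 and 1.0 mm ceramic beads and vortex for 5 minutes. Do not substitute 3 mm glass beads, which leave some DNA behind.
4. Centrifuge for 1 minute at 12,000 × g.
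5. Run the supernatant through the gDNA eliminator, then purify RNA from the flow-through with no DNase. If the pellets are degraded, consider the kit's total RNA variant, which keeps fragments below 200 nucleotides.

Leave the TRIzol on the shelf, because beads without the eliminator still leave you needing repeated digestion. DNase is a costly fallback, since an hour is too short, a day degrades RNA, and multiple rounds raise Ct values and can remove a third to a half of the total nucleic acid.

The evidence is modest, so divide a few samples and extract them with and without beads. Confirm that your polymerase gives no band with universal bacterial primers and no template, then test RNA that has not been reverse transcribed. No band means that bacterial DNA is undetectable by this assay.

Finally, residual bacterial RNA makes integrity numbers unreliable. Amplify roughly 75 and 400 bp of one human housekeeping transcript at comparable efficiencies and calculate ΔCt = Ct(long) − Ct(short). Higher values indicate more degradation.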